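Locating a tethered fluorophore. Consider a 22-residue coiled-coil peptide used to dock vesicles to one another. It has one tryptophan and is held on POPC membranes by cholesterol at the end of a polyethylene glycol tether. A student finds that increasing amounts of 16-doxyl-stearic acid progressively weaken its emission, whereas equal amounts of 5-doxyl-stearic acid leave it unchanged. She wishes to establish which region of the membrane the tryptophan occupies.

A label's position along a chain does not fix its position in a bilayer. The 16-doxyl group can curl back toward the headgroups, the likely reason it sometimes quenches surface tryptophans. Since buried residues usually respond to both labels, the student's pattern cannot be converted into a depth.

Three measurements locate the residue. The most informative is acrylamide quenching, excited at 290 nm and fitted to I₀/I = 1 + Ksv[Q], where I₀/I compares intensity before and after adding concentration [Q]. Burial makes Ksv much smaller in vesicles than in buffer. A decline of a third means little, so an untagged control is needed. The second is the emission spectrum, which usually brightens and moves blue upon burial. The third is a binding titration, following the 455/525 nm excitation ratio of di-8-ANEPPS at 670 nm emission, because free peptide is also accessible.

A bound peptide showing neither strong protection nor a blue shift is drawn with its tryptophan at or just above the headgroups. Evidence for this picture is limited to one peptide family, and probe incorporation should be checked. Hydrophobic peptides, or tryptophans adjoining the anchor, may truly insert.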